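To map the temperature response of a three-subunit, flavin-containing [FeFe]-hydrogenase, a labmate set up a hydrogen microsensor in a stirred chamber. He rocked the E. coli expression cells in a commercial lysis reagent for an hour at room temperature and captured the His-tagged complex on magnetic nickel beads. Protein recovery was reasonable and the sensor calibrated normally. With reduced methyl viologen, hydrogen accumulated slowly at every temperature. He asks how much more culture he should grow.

He should remake the enzyme by sonication with DTT and FMN before scaling up. Commercial lysis reagents generally rely on detergents, and such protocols can leave a complex with a small fraction of its activity, perhaps a few percent. Capture on beads shows only that the tag still binds.

For each litre of culture, he needs about 10 mL of nitrogen-saturated binding buffer supplemented with 1 mM DTT, 2 mM FMN, lysozyme and DNase I. He should deliver 5-second pulses at 20% amplitude, separated by 5-second pauses, keeping the sample under 10 °C until released activity stops rising. Together with the gassed buffer, argon over the cells and lysate can keep oxygen damage manageable. A cold, sealed spin and prompt capture follow.

Only one enzyme underpins this recommendation, and the cause of the loss is unresolved. He can test it by comparing sensor rates per milligram from a pellet divided between both treatments, with additives held equal. If the beads accept dithionite, he should also try including and omitting it, as some [FeFe]-hydrogenases are reportedly less stable without a fresh supply.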